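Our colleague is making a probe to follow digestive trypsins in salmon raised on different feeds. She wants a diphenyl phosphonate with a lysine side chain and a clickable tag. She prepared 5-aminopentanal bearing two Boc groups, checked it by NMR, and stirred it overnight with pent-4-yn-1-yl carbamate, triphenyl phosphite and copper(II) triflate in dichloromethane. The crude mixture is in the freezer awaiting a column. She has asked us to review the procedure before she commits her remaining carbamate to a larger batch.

She should save the carbamate and change the aldehyde. Double Boc protection stops the cyclisation that spoils mono-Boc aminopentanal, so a clean starting spectrum looks reassuring. Nevertheless, the condensation can be expected to return no more than about 5%. The Lewis acid may be removing one Boc, although that explanation is unproven. Phosphorus NMR and LC-MS of her crude mixture will show whether a column is worthwhile.

With 5-azidopentanal, she can expect something near 60–70%, and her catalyst and solvent are already right for triphenyl phosphite. Phthalimide is a poor substitute because its removal with hydrazine endangers the phosphonate esters. We recommend the following revision.

1. React 5-bromopentan-1-ol with sodium azide in water for 18 hours at 80 °C. Take the product into ether and wash thoroughly, since residual inorganic azide must not meet dichloromethane, acid or copper. Treat the small organic azides as explosive, with a shield, small batches and no distillation.
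2. Add Dess-Martin periodinane to the alcohol in dichloromethane at 0 °C, and allow 4 hours with warming to room temperature.
3. Repeat her condensation with this aldehyde for 16 hours at room temperature. The azide and alkyne can coexist here, provided she adds no reductant that could promote cycloaddition.
4. Give the isolated product about 72 hours with polymer-supported triphenylphosphine in THF at room temperature. Water is required to turn the iminophosphorane into the amine. Remove the resin by filtration.
5. Look for disappearance of the azide by infrared, and establish by NMR and mass spectrometry that the tag and both esters are present.

The expected yield is thinly supported and excludes reduction. She should measure her own yields on a pilot and divide her target amount by their product, expressed as fractions. Before comparing feeds, she should run progress curves and jump dilution on a representative trypsin, and include inhibitor-pretreated gut extracts, because a gel band does not prove irreversible inhibition.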